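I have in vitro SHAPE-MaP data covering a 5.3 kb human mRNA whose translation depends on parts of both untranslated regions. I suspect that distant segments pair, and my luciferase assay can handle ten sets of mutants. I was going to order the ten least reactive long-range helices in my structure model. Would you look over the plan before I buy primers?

Widen the pool before ordering. Your reactivities report the prevailing structure after refolding, where a helix used only during translation may be absent. SHAPE restraints then penalize that helix, and suboptimal structures or slightly different slope and intercept values may still omit it.

1. Predict the entire mRNA with SHAPE and again with thermodynamics alone. Leave pairing distance unlimited, force only independently verified structures, and sample both ensembles.
2. Sort the long-range helices into shared, SHAPE-only and thermodynamics-only groups.
3. Choose four, three and three respectively, by pairing probability within each group. Averaging the runs would bury helices unique to one.
4. Let thermodynamics-only choices stand even when a strand is reactive or sits in a local hairpin. Reprobing the same preparation cannot exclude them.
5. Mutate each strand separately, then combine the changes to restore pairing. With activities as fractions of wild type, look for a double mutant clearly above both singles and their product.

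The split is untested and the false-positive rate unknown, so let rescue decide. Both predictions may also miss pseudoknots.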